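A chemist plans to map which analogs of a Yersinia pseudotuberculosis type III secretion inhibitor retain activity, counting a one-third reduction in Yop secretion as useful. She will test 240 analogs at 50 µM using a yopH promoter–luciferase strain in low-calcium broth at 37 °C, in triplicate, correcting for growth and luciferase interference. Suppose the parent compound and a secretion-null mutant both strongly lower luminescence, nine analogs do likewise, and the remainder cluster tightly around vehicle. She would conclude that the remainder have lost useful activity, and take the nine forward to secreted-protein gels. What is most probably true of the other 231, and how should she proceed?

Growth inhibition and luciferase interference are already corrected for, and triplicates with tight scatter make noise an unlikely hiding place for large reporter effects. The parent and null mutant show that a strong secretion block lowers luminescence. They do not show that a one-third reduction does, and the conclusion about the 231 depends on that.

The yopH promoter senses secretion indirectly. In low calcium, the apparatus exports negative regulators, notably LcrQ, which relieves repression of yop expression. A partly inhibited apparatus may still export enough regulator to leave expression fully on. Luminescence could then stay near vehicle while Yop output falls appreciably, dropping only once the blockade is severe enough for the regulator to accumulate. More replicates would not fix that threshold.

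The distribution fits this concern. Analogs of an active parent would ordinarily be expected to include intermediate activities, yet these divide into nine strong hits and a tight inactive cluster. Very strict structural requirements could produce that pattern, but so could a switchlike reporter compressing a graded series. Running gels only on the nine cannot distinguish those explanations.

The 231 most probably lack strong inhibitory activity at 50 µM, and many may be truly inactive. However, it is more likely than not that some reduce secretion by a useful third or more, and their number cannot be inferred from these data.

She should treat them as unclassified and build the activity map from secreted protein. A parent dilution series, with luminescence and supernatant Yops measured from the same cultures, should come first to establish what a one-third reduction looks like. Unless the reporter clearly resolves that reduction, she should assay the 231 alongside the nine by quantitative gels or supernatant immunoassay, normalized to cell density, before declaring that any has lost useful activity.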